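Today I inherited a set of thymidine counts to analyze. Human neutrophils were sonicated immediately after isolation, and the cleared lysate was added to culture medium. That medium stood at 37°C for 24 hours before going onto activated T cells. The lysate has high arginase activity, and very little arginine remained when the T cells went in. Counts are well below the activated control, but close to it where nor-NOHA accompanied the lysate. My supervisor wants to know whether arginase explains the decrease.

Before answering, I need to check what went into the wells. If intact neutrophils had conditioned this medium for only a day, I would expect enhanced proliferation despite the enzyme reading. Living cells quickly release a small stimulatory factor, and their arginase takes about two to three days of conditioning to outweigh it.

These cells were sonicated straight away, however. Sonicated neutrophils do not give that enhancement, and no living neutrophils ever sat in the medium. I have no reason to build a series of harvest times, and the ordinary interpretation applies. The enzyme was present, its substrate was depleted before the T cells arrived, and blocking it preserved proliferation.

I will divide each count by the same donor's activated medium control and compare lysate with and without nor-NOHA. I will also check that inhibitor alone leaves proliferation unchanged. Adding arginine back would provide routine confirmation. Provided the controls are sound, I will tell my supervisor that the data support suppression through arginine depletion by arginase in the lysate.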